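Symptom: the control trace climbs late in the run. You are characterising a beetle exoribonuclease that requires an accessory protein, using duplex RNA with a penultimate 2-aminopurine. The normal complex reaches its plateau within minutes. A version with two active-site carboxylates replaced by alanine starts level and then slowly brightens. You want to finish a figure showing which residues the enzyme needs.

Released reporter accumulates, so even a feeble enzyme can give a large signal after wild type has run out of substrate. Approximate conversion is 1 − exp(−3rt/T), where r is the relative rate and T is the time wild type takes to reach 95%. A hypothetical mutant with 5% activity is about half finished by 5T. Subtracting its trace, or dismissing it as dirty protein, could discard real catalysis.

Such mutants may also be inactive. Results are mixed even for the well-known SARS-CoV-2 nsp14 D90A/E92A mutant, so check your enzyme directly.

1. Run a pilot with about 10 µM duplex, 0.01–0.1 µM nuclease, tenfold excess partner and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm.
2. Take zero from substrate without enzyme, which should stay flat. With equimolar intact RNA and free reporter standards, calculate conversion as (F − F_RNA)/(F_free − F_RNA).
3. Purify the subunits separately, then test the partner alone, every nuclease variant alone and every mixture at matched concentrations. This is the most informative step. A rise that appears only on mixing supports intrinsic activity, whereas a comparable rise from one component suggests stray RNase. The test cannot exclude wild-type carryover, and it works only because your enzyme needs a partner.
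4. Allow for reporter position. A terminal reporter needs one excision, but yours needs two, giving a lag that should lengthen as catalysis slows.
5. Read far beyond the wild-type plateau. Compare lags and subsequent linear slopes per unit enzyme, because late endpoints can understate defects.
6. Examine the same preparation by FRET or on a gel.
7. Rank variants by their measurements, since changes outside catalytic motifs can be more disabling than changes within them. In the legend, state whether activity was detected, under what conditions and with what detection limit.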